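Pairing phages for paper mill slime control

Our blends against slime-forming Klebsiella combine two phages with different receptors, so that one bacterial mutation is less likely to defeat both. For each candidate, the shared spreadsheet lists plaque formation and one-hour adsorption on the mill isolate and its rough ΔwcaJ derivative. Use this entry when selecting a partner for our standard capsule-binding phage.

Most people would pick whichever candidate adsorbs best to ΔwcaJ. However, that mutant can retain large polysaccharide, so both phages might need capsule.

1. Compare equal-cell polysaccharide extracts from at least two capsule mutants on an alcian blue gel, since roughness hides leftovers.
2. Measure adsorption at matched densities after 10 and 60 minutes, since similar-looking mutants can end up binding most phage or hardly any.
3. Favour candidates that bind and form plaques on polymer-free mutants, since attachment alone does not ensure killing.

Experience differs between laboratories, so confirm this with the mill isolate.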